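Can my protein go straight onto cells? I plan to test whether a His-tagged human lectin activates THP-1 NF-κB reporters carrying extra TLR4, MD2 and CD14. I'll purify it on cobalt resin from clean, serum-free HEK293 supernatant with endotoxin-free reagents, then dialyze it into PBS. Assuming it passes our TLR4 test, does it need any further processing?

Go ahead with your dose series, including buffer, ultrapure LPS and lipopeptide controls. Extra cleanup matters for affinity-purified protein from ClearColi E. coli, which tests TLR4-negative yet strongly activates your reporters, though their parent line responds only weakly. There you would keep polymyxin B resin, which strongly reduces that activity, and compare treated with untreated protein at matched concentrations. Your lectin comes from HEK293 cells and clean reagents, so no bacterial host is supplying that background. Skip the polymyxin B and use it as planned.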